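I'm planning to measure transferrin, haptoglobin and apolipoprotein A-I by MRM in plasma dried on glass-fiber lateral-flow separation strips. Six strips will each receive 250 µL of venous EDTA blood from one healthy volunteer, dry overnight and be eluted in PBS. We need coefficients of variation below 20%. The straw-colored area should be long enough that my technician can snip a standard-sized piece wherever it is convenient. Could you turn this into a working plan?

Fix the position of the cut: have your technician measure from the red-cell edge and take one 1.5 × 1.7 cm piece running from about 5 to 20 mm. The 5 mm you leave behind yields almost double the protein per area of the piece you keep, and yield slips by about a quarter along the kept piece too. Snipping wherever convenient would therefore give unequal samples from identical blood.

Elute all six pieces in equal volumes and assay total protein in each. Expect some strips to run high or low for all three targets at once, even with careful cutting. Correct that as follows:

Corrected response = raw response × (mean total protein of the six strips ÷ this strip's total protein).

A strip with 1.25 times the mean total protein thus has its responses multiplied by 0.8. For proteins that behave well in liquid plasma, this removes more than half of the average coefficient of variation and gives roughly liquid-plasma precision. Archive the raw responses, and apply your 20% limit to the corrected ones.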